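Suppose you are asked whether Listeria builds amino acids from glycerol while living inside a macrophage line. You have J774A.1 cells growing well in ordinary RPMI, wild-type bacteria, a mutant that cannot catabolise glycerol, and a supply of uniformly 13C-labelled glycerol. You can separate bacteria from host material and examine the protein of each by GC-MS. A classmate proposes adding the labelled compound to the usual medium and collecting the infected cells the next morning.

**Question 1. What is wrong with the proposal, and would lowering the glucose fix it?**

Ordinary RPMI contains 11 mM glucose, so expect a false negative. Lowering it is no safe compromise, since just 2.5 mM can stop glycerol label from appearing in either host or bacterial amino acids. The cultures remain healthy and give no warning. Glucose may block the tracer's entry into the macrophage, through which it must travel. Neither the mechanism nor the threshold has been established, and the evidence covers one cell line, so other systems need a trial with and without glucose.

**Question 2. How should you run the experiment, given that these cells suffer without glucose?**

Make the withdrawal complete but short. Culture the macrophages with glucose until infection, then wash them and move them into glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Treat wild-type and mutant infections alike, and add no glucose at later medium changes. Dialysed serum is a reasonable, unproven safeguard.

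End the incubation at about six hours, checking host survival and bacterial counts against an infection fed glucose. Analyse the two protein fractions separately and correct the spectra for natural abundance. If fᵢ is the fraction of molecules bearing i labelled carbons out of n, the percentage 13C excess is 100 × Σ(i × fᵢ)/n.

**Question 3. What can you conclude from the possible outcomes?**

Direct use is likely when bacteria are clearly more enriched than their host. Look especially for triply labelled aspartate, because Listeria produces its own aspartate while alanine may be imported. A drop of more than tenfold in the mutant provides confirmation. When neither fraction is labelled, suspect delivery, look for stray glucose and repeat with the wild type. Even a clear positive does not tell you how much glycerol contributes in glucose-fed cells, because withdrawal may increase its use.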